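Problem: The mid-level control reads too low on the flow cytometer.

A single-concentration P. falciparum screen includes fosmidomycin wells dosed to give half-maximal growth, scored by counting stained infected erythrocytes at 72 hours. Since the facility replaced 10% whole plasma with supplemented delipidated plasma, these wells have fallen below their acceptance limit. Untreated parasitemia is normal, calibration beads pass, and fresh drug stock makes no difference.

Likely cause: The old control dose was set while plasma was protecting the parasites. Even at 10%, it provides lipid, probably geranylgeraniol, that they salvage when fosmidomycin cuts off isoprenoid production. Stripping the plasma makes the drug around three times as potent. Untreated wells look healthy because they do not need salvage.

Remedy: Recalibrate the dose before changing gates.

1. Prepare whole and delipidated media from matching donors. Remove solvent by dialysis, and confirm that the delipidated medium has 30 µM palmitate, 30 µM oleate and 6 µM cholesterol.
2. Titrate both in one run. For the new medium, use doubling concentrations spanning sixteenfold above and below one third of the old dose.
3. Divide each donor's whole-plasma IC50 by its delipidated counterpart, and reset the control to the measured new IC50. The threefold guide is too lightly tested to use unchecked.
4. Confirm rescue with 5 µM geranylgeraniol, extending the titration upward.

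Caution: Switching to lipid-rich albumin will not eliminate salvage, and some persists in delipidated plasma as well. Requalify the control whenever the lipid source changes.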